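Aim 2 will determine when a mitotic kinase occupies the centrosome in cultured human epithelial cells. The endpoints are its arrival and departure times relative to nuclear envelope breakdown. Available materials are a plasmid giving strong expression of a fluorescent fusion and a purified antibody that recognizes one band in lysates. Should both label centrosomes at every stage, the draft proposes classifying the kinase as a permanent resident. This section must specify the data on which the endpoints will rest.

Both endpoints will come from movies of a knock-in expressed from the endogenous promoter. In Dictyostelium, overexpressed Nek2 and Plk remain centrosomal throughout the cycle, whereas C-terminal knock-ins are detectable there only around mitosis. A single-band antibody can show the same permanence, as one against Nek2 does. Whether this human kinase behaves similarly is unsettled, so agreement between our two existing reagents will not classify it.

We will insert mNeonGreen at the native locus, verify the insertion by genomic PCR, and film divisions with a red tubulin marker. Dim signal will be addressed with two Neon copies under the same promoter. Background-subtracted centrosomal intensity will be aligned to nuclear envelope breakdown in each cell.

A knock-in could miss a faint or tag-displaced pool. Any claim of interphase absence that conflicts with the antibody will therefore require staining well-depleted cells beside the parent, with lost staining indicating a real pool and unchanged staining indicating cross-reaction.

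Arrival and departure will be reported as the times at which the knock-in rises above and returns to its interphase baseline.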